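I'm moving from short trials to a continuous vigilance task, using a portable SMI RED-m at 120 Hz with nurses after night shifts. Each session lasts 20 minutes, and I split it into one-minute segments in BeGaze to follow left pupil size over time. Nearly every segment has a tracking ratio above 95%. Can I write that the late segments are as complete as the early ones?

Count the samples first. SMI's ratio forgives anything labeled a blink, and that label seems to have no time limit. A tired nurse could close her eyes or slump out of range, leaving a minute that scores 98% yet lacks over 20 seconds of left pupil signal.

From the unprocessed export, count each segment's left-eye samples with a diameter above zero and no blink label. Divide by 120 for measured seconds, or by 7,200 for coverage. Compare early and late coverage before excluding anything.

Measure blink lengths in the continuous record, so that boundaries do not split them, and start by rejecting segments touched by a blink over 5,000 ms. Screen any baseline more strictly, allowing no blink over 500 ms. Cut 100 ms from each side of blinks and recount usable time. Report exclusions by rule and the median and minimum of both times.

The evidence is limited and concerns the RED250, so plot coverage against the ratio for your device and examine both eyes' traces wherever they diverge.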